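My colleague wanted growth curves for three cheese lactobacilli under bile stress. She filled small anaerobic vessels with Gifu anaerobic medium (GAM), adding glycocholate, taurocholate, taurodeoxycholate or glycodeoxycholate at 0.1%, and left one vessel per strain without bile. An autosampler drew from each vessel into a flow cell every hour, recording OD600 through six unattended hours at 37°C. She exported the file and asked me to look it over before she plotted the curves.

The glycodeoxycholate vessels need attention first. GAM cultures with 0.1% of this salt can slowly set solid, even though they pour normally when loaded. The instrument may go on recording numbers when its needle is no longer drawing representative culture. Blank subtraction cannot recover those values, and we cannot tell whether they are too high or too low.

I would repeat that condition at 0.05%, which should allow six hours of sampling. The other three salts can remain at 0.1%. That includes taurodeoxycholate, although it has the same deoxycholate core.

The evidence for this setting behavior is limited, so she should first hold inoculated and sterile tubes of every condition for six hours, tilting and pipetting them hourly. Anything that thickens needs a lower dose and another check, and any readings taken from it should be discarded.

She can then subtract matching blanks and plot 100 × treated OD600 / bile-free OD600 for each hour, labeled as relative turbidity. If she wants to rank the salts, she should add a set with all four at about 1 mM.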